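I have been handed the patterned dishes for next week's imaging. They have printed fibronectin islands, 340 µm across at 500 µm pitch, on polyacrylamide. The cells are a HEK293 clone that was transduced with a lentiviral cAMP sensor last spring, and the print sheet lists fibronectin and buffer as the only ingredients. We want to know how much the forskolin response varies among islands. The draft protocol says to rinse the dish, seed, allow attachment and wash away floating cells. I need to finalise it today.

Do either of those washes threaten the measurement? They would concern me if different vectors had been dried onto neighbouring islands. On such arrays, rinsing around the time of seeding can put constructs in the wrong places, perhaps by moving vector or weakly attached cells carrying it. The evidence is only qualitative, but there I would seed unrinsed and keep the same medium.

These dishes have only fibronectin printed on them. The sensor is already integrated in the cells, and they all come from one clone. There is no deposited vector to dislodge, and a cell that drifts to another island brings the same construct as its new neighbours. No island has a separate identity to lose.

I will therefore keep the draft. I will rinse off unbound protein, add the cells, and wait until the microscope shows that they have attached and begun spreading. Then I will remove the floaters gently with warm medium and check that the islands are still evenly covered. I will book imaging before they overgrow.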